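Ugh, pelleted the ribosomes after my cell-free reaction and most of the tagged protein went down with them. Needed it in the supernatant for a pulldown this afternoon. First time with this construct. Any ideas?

Most likely it has either aggregated or stayed on the ribosome as peptidyl-tRNA. Check the construct for an in-frame stop codon now, including whether linearisation removed it. A basic protein can also simply stick to ribosomes.

Keep both fractions. Gently resuspend the pellet in cold reaction buffer and spin a little at 16,000 g for 10 minutes. Free ribosomes stay up, so protein that pellets is probably aggregated.

If it stays up, your best bet for today is 1 mM puromycin with 500 mM potassium acetate and about 2 mM magnesium, for 15 minutes on ice and 15 at 37 °C. That covers both tethered and salt-sensitive binding. Repeat the ribosome spin and dilute to about 150 mM salt for the pulldown. To learn which it was, include a salt-only aliquot, as release there means sticking.

If it has aggregated, rescue today is unlikely. Use the original supernatant, scaled up if possible, and next time translate at 25 to 30 °C or add a solubility tag. A membrane segment calls for nanodiscs or a compatible mild detergent during synthesis.

If time is tight and you have reaction left, clear it at 16,000 g and pull down directly. Include a no-bait control and blot for a ribosomal protein, since ribosomes can bridge false interactions.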